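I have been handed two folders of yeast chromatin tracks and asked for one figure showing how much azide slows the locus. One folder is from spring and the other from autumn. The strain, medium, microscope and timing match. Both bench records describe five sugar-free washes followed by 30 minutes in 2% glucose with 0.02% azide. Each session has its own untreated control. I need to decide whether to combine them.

What would stop me? I would keep them apart if one batch had received azide straight into the growing culture. That can roughly double the slowing compared with dosing after a wash, perhaps through stronger cytosolic acidification. But both records show the same washes and resuspension, so delivery does not differ here. I will calculate 1 − K(treated)/K(untreated) for each session, taking K from the mean square displacement slope, and average across sessions as usual. I will plot the individual values and describe the treatment in the legend.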